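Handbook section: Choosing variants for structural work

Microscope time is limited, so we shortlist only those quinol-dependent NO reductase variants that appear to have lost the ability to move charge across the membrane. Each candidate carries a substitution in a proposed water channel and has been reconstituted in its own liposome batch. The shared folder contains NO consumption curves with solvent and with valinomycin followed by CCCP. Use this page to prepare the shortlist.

Do not rank candidates from those curves yet. Direct inhibition by valinomycin can make a charge-moving enzyme appear unresponsive to uncoupling. The first three steps matter most.

1. Screen every protein in detergent. Use the working donor and doses, and include solvent, each ionophore and their combination. Calculate f as the rate with additive divided by the rate with solvent. No gradient forms here, so a decrease reveals inhibition. The warning about valinomycin rests on a single enzyme, and ours may differ.

2. Uncouple fresh vesicles with one protonophore whose f is near 1. Try 10 µM CCCP, and validate FCCP independently if substituting it. Omit valinomycin, because its inhibition persists after later additions and can cancel a stimulation of around 40%. Treat old ratios divided by f as estimates, because membranes and micelles take up ionophores differently.

3. Take separate coupled and uncoupled curves down to zero NO. Locate the optimum, often 5–10 µM, and calculate the respiratory control ratio (RCR) as uncoupled slope / coupled slope at an identical concentration. Above about 20 µM, substrate inhibition may affect mainly the uncoupled sample and shrink the ratio.

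4. Use both menadione/dithiothreitol and phenazine methosulfate/ascorbate in separate assays. Also confirm that a matched, electroneutral cytochrome c-dependent NO reductase is not stimulated. These checks expose gradients arising from donor chemistry.

5. Include an aa3-type cytochrome c oxidase in each reconstitution and compare RCR(NO) / RCR(oxygen). An apparent defect may vanish once vesicle quality is allowed for. The control describes the batch, since the proteins seldom share a vesicle.

6. Shortlist variants whose normalised response remains reproducibly below wild type, then measure their membrane potential directly before booking time. An RCR near 1 can also mean that a gradient-insensitive step has become limiting. A controlled RCR near 2 supports retained electrogenicity, without demonstrating pumping or identifying the channel as a proton pathway.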